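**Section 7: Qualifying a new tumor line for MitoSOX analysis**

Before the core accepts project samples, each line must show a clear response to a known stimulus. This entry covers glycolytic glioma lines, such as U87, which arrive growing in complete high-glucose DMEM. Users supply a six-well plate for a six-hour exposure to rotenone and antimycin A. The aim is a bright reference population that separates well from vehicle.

1. **Deliver the inhibitors in glucose-free DMEM.** In growth medium, even heavy doses may leave a sound assay looking unresponsive, probably because glucose sustains antioxidant defenses. Expect little from withdrawal alone and a large rise from the pairing.
2. Retain normal glutamine and cystine, and use dialyzed serum. Ordinary serum at 10% contributes about 0.5 mM glucose.
3. Wash twice with warm PBS to clear the old medium.
4. Apply 0.5 µM rotenone with 100 µM antimycin A for 4–6 hours. Because this antimycin dose is high, adopt 1–10 µM if that works.
5. Load 5 µM MitoSOX for 30 minutes, wash, and acquire promptly. Avoid standard HBSS, which contains glucose.
6. Exclude dead cells with a spectrally compatible dye. Shorten the exposure if needed, as starved SLC7A11-high cells can undergo disulfidptosis within this window.
7. Record live-cell medians for vehicle and inhibitors under both fed and starved conditions. The evidence is limited and reports disagree, so establish the requirement for each incoming line.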